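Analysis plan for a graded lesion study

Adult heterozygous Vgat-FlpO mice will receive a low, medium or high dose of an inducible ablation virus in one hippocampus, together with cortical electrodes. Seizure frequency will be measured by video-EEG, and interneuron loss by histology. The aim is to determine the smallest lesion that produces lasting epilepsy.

**Rationale.** Approximately half of carriers from an affected colony have seizures after injection and implantation even when no cells are ablated. Counts taken only after induction could therefore make even the smallest lesion appear sufficient. The effect is established in one C57BL/6N colony, and we will check for it in ours.

**Data.** Continuous recording will start two weeks after surgery and cover one pre-induction week, induction, and four subsequent weeks. Each dose group will include identically operated carrier littermates that remain uninduced. We adopt this design because it exposes prior epilepsy, although its performance against other designs is unmeasured.

**Primary comparison.** We will subtract each mouse's baseline rate from its rate in each later week, then compare these changes between induced and uninduced carriers at each dose. An increase confined to the first week will not count as lasting epilepsy.

**Decision rule.** We will name a smallest epilepsy-producing lesion only if no carrier seizes at baseline and persistent seizures occur solely in ablated animals. If baseline seizures occur, we will report the smallest lesion, if any, that worsens epilepsy.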